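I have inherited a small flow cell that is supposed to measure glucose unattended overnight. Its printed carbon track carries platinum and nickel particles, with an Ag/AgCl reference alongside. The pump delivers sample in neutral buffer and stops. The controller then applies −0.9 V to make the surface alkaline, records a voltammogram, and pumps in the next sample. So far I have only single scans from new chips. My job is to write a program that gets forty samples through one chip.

Forty samples on one surface means I need to clear the reaction product, or late samples will read low. My first instinct is an oxidative pulse, as in a gold flow detector. But the platinum here mainly makes hydroxide, and NiOOH oxidizes the glucose. The likely residue is gluconate bound to oxidized nickel, which would explain why even holds at 0 to +0.2 V make reuse worse. I want a mildly negative hold to release it.

Could the next −0.9 V pulse do that for free? No, the signal declines despite that pulse, perhaps because it makes the adsorbed product react further. The gentle step has to precede it.

With the pump off for the first three steps, my program will be:

1. Apply −0.9 V for 20 s.
2. Sweep at once from 0 to +0.8 V and back at 50 mV/s.
3. Apply −0.2 V for 60 s with the same sample in the chamber.
4. Pump in the next solution and stop.

I will condition each chip with five cycles in fresh buffer, looking for a smaller background and clearer nickel peaks. Then I will calibrate with R = |anodic current near +0.7 V / cathodic current near +0.5 V|. Glucose consumes NiOOH, so the return peak keeps responding after the forward peak saturates. That buys range at the cost of a higher detection limit, and I must measure both in this cell. Any serum gets diluted fivefold in buffer.

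The hold settings rest on little evidence and may need adjusting for printed chips. I will repeat my top standard on separate chips with no hold and with holds at −0.1, −0.2 and −0.3 V, keeping whichever drifts least. I will log raw currents, since R can conceal lost sites. Blanks must return to baseline and spikes must be recovered before I leave it overnight.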